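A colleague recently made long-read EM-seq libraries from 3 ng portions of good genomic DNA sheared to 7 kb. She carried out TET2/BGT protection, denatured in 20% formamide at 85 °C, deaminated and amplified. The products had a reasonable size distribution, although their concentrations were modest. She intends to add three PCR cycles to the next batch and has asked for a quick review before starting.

I would change the denaturation before touching the cycle number. A strand amplifies only if it is unbroken from one adapter to the other, and 7 kb offers many places for heat to break it. That probably contributes to her modest yield. Further cycles would only copy the survivors.

She should recover the protected DNA from the beads in 6.6 µL, mix it with 13.4 µL formamide, hold it at 80 °C for 10 minutes and chill it at once. Two-thirds formamide lowers the melting temperature enough to more than offset the cooler block. The mixture goes straight into a 100 µL deamination, where APOBEC copes with the remaining 13.4%. Purification, uracil-tolerant long-range PCR and removal of short products follow.

She can expect more library and probably more distinct molecules, although the latter is less firmly established. Running both conditions on one divided sample, with identical cycling, would let her check. She should judge duplicates and CpG coverage at equal sequencing depth and confirm that an unmethylated control is converted.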